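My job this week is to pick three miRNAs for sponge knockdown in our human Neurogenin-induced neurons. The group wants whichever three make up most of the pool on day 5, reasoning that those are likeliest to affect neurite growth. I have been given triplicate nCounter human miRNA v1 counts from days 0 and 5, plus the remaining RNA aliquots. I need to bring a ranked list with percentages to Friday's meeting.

The routine choice would be to take the top three rows and confirm them by qPCR. All three could pass while I overlooked the best candidate, because v1 can be blind to miR-124 even where it outnumbers everything else.

I'll therefore check expected neuronal miRNAs against the probe list and unfiltered counts, then assay miR-124 and any other absentees in those aliquots. Alongside them go two anchors with solid signals on both platforms and a couple of other detected miRNAs. After positive-control normalization, their fold changes should match ΔΔCq against 5S rRNA.

For anything abundant that the panel missed, I'll multiply each anchor's counts by 2^(Cq of anchor − Cq of target), sample by sample. The mean replaces the failed entry, marked as qPCR-derived. Then I'll redo the totals and every share. If the missing species were half the pool, all my other percentages would halve.

On Friday I'll show the ranking under each anchor separately, since uncalibrated estimates are rough. There is little evidence on how general this failure is, so I'll request a panel run with synthetic miR-124 too.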